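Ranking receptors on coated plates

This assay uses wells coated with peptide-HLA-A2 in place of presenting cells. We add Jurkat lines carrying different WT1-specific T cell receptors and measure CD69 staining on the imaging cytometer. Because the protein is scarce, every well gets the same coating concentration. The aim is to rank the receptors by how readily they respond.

1. Stop stimulation at about 4 hours. CD69 builds towards a ceiling, so overnight even a receptor tenfold less sensitive can look as good as the best.
2. Stop uncoated and anti-CD3 control wells at that moment too, because longer stimulation can disguise a sluggish line.
3. Rank by brightness alongside percentage positive, since positive cells can still differ.
4. Pilot 2, 4, 6 and 20 hours when setting up, because evidence for the exact timing is limited. Use a point where the best responder exceeds background and is still climbing.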